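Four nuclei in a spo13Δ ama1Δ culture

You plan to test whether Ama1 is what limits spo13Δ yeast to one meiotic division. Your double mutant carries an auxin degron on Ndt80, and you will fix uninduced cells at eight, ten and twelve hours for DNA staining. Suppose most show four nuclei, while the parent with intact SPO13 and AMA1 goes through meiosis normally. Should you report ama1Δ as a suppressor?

Cause: This rescue depends on the Ndt80 tag. Without it, spo13Δ and spo13Δ ama1Δ both divide once. With it, about half of the single mutant cells and most of the double mutant cells divide twice. The tag lowers Ndt80 some tenfold, even in strains lacking TIR1, and that shortage probably explains the rescue. The parent looks fine because otherwise normal cells are barely affected.

Action: Cross native NDT80 back into both mutants. Sporulate these beside their tagged counterparts, with no auxin, and count nuclei in all four. Compare Ndt80 in samples from the same meiotic stage, using anti-Ndt80, because anti-tag antibodies miss the native protein. Judge the deletion's own effect from the untagged pair.

Interpretation: Keep Ama1 in your model despite the lack of rescue in that pair, since spo13Δ cells depleted of Cdc20 need it for nuclear division. Report the tagged NDT80 allele as the suppressor, and ama1Δ as increasing the rescue in that background.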